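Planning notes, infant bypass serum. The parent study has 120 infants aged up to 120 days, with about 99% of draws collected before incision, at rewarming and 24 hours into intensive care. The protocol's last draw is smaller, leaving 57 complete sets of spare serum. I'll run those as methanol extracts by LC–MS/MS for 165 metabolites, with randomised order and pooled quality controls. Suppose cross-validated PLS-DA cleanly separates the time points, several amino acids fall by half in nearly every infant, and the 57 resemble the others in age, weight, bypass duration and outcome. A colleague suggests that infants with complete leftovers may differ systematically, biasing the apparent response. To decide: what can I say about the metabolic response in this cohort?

Using 57 of 120 infants makes my colleague's question worth checking. For selection to distort the result, whatever determines having spare serum would have to be related to how an infant's metabolites change. That could happen if samples were missing because the sickest infants died, became too unstable to sample or lost their lines. Here, though, about 99% of draws were collected, so almost nobody dropped out. Sets are incomplete because the protocol takes less blood at the last draw, and little remains after the parent study's assays.

Leftover volume could still depend a little on size or clinical state, but the 57 resemble the others in age, weight, bypass duration and outcome, which are the main routes by which it would be linked to the response. Each infant is also compared with their own baseline, so stable differences between infants cannot create a change over time.

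The size and consistency of the effect matter too. Several amino acids halve in nearly every infant in almost half the cohort. To cancel that, the other 63 would need to show rises of comparable size, despite being clinically similar and undergoing the same kind of surgery. That is implausible. Randomised run order and pooled quality controls guard against instrument drift, and the individual paired changes support the cross-validated separation.

I'll report the paired fold changes with confidence intervals and false discovery rate correction, explain why 57 sets were available, and include the comparison with the remaining infants. I can say that the serum metabolic profile shifts markedly and consistently from before incision through rewarming to 24 hours after surgery with bypass, with several amino acids falling by about half, and that this can reasonably be taken to represent the whole cohort.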